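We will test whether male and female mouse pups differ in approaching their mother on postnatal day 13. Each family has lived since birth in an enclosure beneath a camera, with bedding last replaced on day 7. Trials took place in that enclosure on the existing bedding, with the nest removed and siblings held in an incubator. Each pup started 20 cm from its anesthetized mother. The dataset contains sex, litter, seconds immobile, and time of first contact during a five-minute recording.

Contact times will be analyzed as ordinary approach latencies. That reading would be doubtful on entirely clean bedding, where pups of this age may freeze unless some soiled home bedding is added. Here, they walked on the floor they had been living on, so no bedding change or retesting is needed.

We will fit a Cox model with sex as the predictor and a random effect for litter. Pups without contact will be censored at 300 seconds. We will report the hazard ratio, its confidence interval and the proportions arriving, and summarize immobility separately.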